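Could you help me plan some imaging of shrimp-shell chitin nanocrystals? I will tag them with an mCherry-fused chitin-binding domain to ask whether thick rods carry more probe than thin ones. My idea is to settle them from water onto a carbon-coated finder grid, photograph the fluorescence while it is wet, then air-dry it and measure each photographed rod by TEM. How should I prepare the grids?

First establish that you can find the same rods twice. Bacterial cellulose nanocrystals carrying a GFP probe shift and tend to clump when dried from water, which breaks the link between signal and particle. Drying them beforehand costs much of their fluorescence, whereas depositing them in 1% gelatin makes matching possible. Chitin with mCherry could behave differently on any of these counts, so let a pair of grids guide you.

Mix your dilute labeled suspension with an equal mass of 2% food-grade gelatin. For cellulose, the suspension is 0.002 mg/mL before mixing, which is a reasonable first try. Make a second mixture with water replacing the gelatin. Hold both at 45 °C for 15 minutes and cool to room temperature. Apply 5 µL of each to identical finder grids, wait 2 minutes, and blot.

Map about 20 spots per grid, avoiding the bars and their background signal. Dry the grids and count the spots whose rods are still in position and unclumped by TEM. Use gelatin for your thickness measurements if it yields more matches and leaves the edges clear enough to measure.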